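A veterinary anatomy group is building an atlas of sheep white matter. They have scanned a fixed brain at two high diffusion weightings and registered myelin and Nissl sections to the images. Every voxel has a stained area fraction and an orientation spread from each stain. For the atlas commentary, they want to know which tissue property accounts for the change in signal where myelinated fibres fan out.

Let the signal depend on centred spread D and myelin density M:

Y = β₀ + β₁D + β₂M.

Fanning regions are often myelin-poor, so write M = kD + residual, with k negative. Substitution shows that regressing on D alone returns β₁ + kβ₂.

Both terms lower anisotropy, but only kβ₂ shifts the spherical mean. That small shift is what chiefly distinguishes axon loss from fanning, so with strong anticorrelation, expect a confident verdict that extra-axonal space replaces axons. To isolate β₁, regress on all four stain metrics together, then compare that coefficient with the model's predicted changes.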